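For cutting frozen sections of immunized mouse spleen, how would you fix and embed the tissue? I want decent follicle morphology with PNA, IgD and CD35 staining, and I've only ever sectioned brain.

I'd freeze the spleen unfixed in OCT and fix the sections in acetone, which suits all three stains. Unlike brain, it needs no perfusion or sucrose, and you stain on the slide.

1. Cut the spleen crosswise into three or four pieces, blot dry, and embed cut face down in OCT.
2. Freeze the mold in isopentane chilled on dry ice, then store it sealed at -80°C.
3. Equilibrate the block in the cryostat for 30 minutes. Cut 7 to 10 µm sections at about -16°C onto Superfrost Plus slides. If they shatter, go a few degrees warmer.
4. Air-dry for an hour, fix in acetone at -20°C for 10 minutes, and dry again. Spare slides keep at -80°C, but warm them before opening the box because condensation ruins morphology.
5. Rehydrate in PBS and block for 30 minutes with 2% BSA and Fc block. Avoid milk and serum, whose glycoproteins can bind PNA. Add an avidin/biotin block if using biotinylated reagents.
6. Stain for an hour at room temperature in a humid box. Start with fluorescein PNA at 5 to 10 µg/ml, plus Alexa Fluor 647 anti-IgD (11-26c.2a) and biotinylated anti-CD35 (8C12) at 2 to 5 µg/ml.
7. Wash three times, add Alexa Fluor 555 streptavidin for 30 minutes, wash again, and mount in antifade.

You should see PNA-positive germinal centers within IgD-positive follicles, with the brightest CD35 marking the light zone's follicular dendritic cells.

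If you need to preserve a reporter such as GFP or tdTomato, fix first, since these leak from unfixed sections. Give the pieces 2 to 4 hours in 4% PFA at 4°C, wash, and sink them in 30% sucrose overnight. Embed as above, skip the acetone, and retitrate CD35, which may be weaker.

Before collecting a series, check one section with toluidine blue to confirm you're well into the white pulp.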